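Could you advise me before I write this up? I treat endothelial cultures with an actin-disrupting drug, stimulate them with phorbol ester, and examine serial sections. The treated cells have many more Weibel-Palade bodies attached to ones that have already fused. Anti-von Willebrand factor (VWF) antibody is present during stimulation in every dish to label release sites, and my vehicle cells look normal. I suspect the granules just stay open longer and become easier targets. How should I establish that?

First repeat drug and vehicle without antibody during stimulation, alongside your present pair. Actin disruption alone keeps granules open for minutes without increasing cumulative fusion, so longer opening is insufficient. The large rise appears when antibody also traps VWF, probably stalling clathrin-mediated retrieval. Your vehicle looks normal because antibody alone does little.

Label all four groups after fixation, unpermeabilised, with anti-VWF and 10 nm gold. Score the fraction of fused granules clearly touching another. The antibody-free difference is your drug's effect, and subtracting it from the difference with antibody gives the interaction.

To examine retrieval, count attached clathrin-coated buds, remembering that more can mean slower scission. Then try 25 µM Dynasore 15 minutes beforehand and, separately, AP-2 depletion, verifying blocked transferrin uptake. Both should raise the cumulative fraction.

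Because contact only suggests fusion, confirm the order with live fluorescent VWF and no antibody. This will undercount, as emptied granules are invisible. If your effect survives without antibody, the label is not responsible, though the drug could itself hinder release or retrieval.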